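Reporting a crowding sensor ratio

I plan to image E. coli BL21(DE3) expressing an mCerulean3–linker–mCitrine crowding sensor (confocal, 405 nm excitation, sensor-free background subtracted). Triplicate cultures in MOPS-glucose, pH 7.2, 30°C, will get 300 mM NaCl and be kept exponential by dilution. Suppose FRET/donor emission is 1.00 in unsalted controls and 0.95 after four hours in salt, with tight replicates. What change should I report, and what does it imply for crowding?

Your salted cells probably grow more slowly than the controls, so their sensor is older and incomplete fluorophore maturation will not cancel exactly. More mature mCerulean3 lowers the ratio by reducing the relative contribution of directly excited mCitrine. At 405 nm that contribution is small: if it is roughly a tenth of the signal, 15% more mature donor gives only a 1–2% fall. Greater acceptor maturation pushes the other way. This is unlikely to explain everything under steady expression, although it could matter more after recent induction.

The cytoplasm also differs in its solutes. However, mCitrine is fairly resistant to chloride, and internal pH should have recovered by four hours, making quenching an unlikely cause.

Finally, donor bleed-through adds an offset to the FRET channel that neither background subtraction nor normalization removes. The ratio is therefore not proportional to crowding, and a small change can represent a sizeable part of the sensor's range.

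Report a 5% decrease in the FRET/donor emission ratio relative to unsalted controls, alongside both growth rates. The likeliest reading is a less compressed sensor, meaning lower effective crowding in the adapted cells. Do not call it 5% less crowding or infer a lower macromolecule concentration. Quantifying the change requires calibration with a crowder under the same optics, and gives only a crowder-equivalent value.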